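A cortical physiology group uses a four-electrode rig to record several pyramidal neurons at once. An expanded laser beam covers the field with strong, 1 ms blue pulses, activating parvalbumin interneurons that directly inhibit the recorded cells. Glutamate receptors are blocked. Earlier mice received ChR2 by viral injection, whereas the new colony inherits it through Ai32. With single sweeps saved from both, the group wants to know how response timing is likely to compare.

Each recorded current begins after ChR2 has charged the presynaptic membrane to threshold, a spike has reached the terminals, and transmitter has been released. The expression route mainly affects the first step. Both groups share the remaining pathway.

**Question 1. What should the group predict for latency and jitter?**

It should predict a possibly longer mean latency in Ai32 mice, with similarly low jitter in both groups. Lower expression would slow the approach to threshold, but a strong pulse should still get there reliably. Summation across many axons probably smooths the onset further.

**Question 2. Why is it a mistake to scale jitter up along with latency?**

Jitter measures differences between trials. Adding the same delay c to every latency L raises the mean by c, while SD(L + c) = SD(L). Predicting doubled jitter assumes an extra source of variation for which a later onset alone gives no evidence.

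**Question 3. How should the group test and interpret the prediction?**

First, confirm that light power, pulse length, interval, temperature and blockers match. Next, measure pulse onset to current onset in every sweep, because averaging hides variability. Plot these values against sweep number to catch drift, remembering that shrinking amplitude need not alter timing. Calculate a mean and a standard deviation for each cell. Compare each measure between routes with a Mann–Whitney test and a confidence interval, summarizing simultaneously recorded cells together because they share inputs. Estimate the offset from the first recordings, and keep latencies separate by route.

Judge any late response against a known direct connection using the same route. If jitter rises or failures appear, vary light power and consider indirect recruitment. Similar jitter has been documented in only one pathway, so it needs this check in cortex, and it may fail with dim light, sparse inputs or other opsins.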